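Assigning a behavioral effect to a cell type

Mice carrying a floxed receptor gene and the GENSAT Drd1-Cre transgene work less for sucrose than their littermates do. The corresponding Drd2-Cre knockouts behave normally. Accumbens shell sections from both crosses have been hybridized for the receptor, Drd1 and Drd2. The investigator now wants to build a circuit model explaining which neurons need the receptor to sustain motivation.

First establish which cells lost the transcript. GENSAT Drd1-Cre can remove it from most shell D2 neurons too, although evidence across alleles is thin. Stain Cre-negative and germline-null sections alongside the conditional sections, since even deletion-directed probes can score about a fifth of null cells positive. From each population's positive fractions, calculate retention as (conditional − null) / (Cre-negative − null). Selectivity means nearly zero in D1 cells and nearly one in D2 cells. If both fall, the model must allow that the deficit requires combined loss, which normal Drd2-Cre behavior cannot exclude.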